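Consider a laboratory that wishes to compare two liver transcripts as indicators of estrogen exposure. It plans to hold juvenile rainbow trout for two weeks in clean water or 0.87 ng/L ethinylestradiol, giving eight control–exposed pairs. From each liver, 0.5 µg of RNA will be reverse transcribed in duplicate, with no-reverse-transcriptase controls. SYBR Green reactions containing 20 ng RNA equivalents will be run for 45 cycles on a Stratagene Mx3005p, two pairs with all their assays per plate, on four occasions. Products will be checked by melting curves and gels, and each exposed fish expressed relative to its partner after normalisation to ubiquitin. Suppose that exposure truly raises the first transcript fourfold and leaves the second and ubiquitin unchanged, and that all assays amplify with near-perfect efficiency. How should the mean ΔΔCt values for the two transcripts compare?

With near-perfect efficiency, a fourfold rise means crossing threshold two cycles earlier, so I'm looking for any step that would treat exposed and control material differently.

I'll begin with the tanks and the RNA. Ethinylestradiol can stick to tubing and walls, but the fourfold response is given, so any loss is already accounted for. Strong estrogen stimulation could flood the liver with vitellogenin message and dilute other transcripts in a fixed 0.5 µg, but that would dilute ubiquitin equally and cancel. Extraction can also carry over genomic DNA, which SYBR Green would report and which would compress the induction. To shrink fourfold to threefold, DNA would have to contribute half as much signal as the control cDNA, which the no-reverse-transcriptase wells would plainly show.

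Next I consider what goes into the PCR. Reverse transcriptase and its buffer can inhibit amplification, but 20 ng is only 4% of the cDNA reaction, the carryover is the same for both partners, and efficiency is stated to be near perfect. SYBR Green also lights up primer dimers, which 45 cycles may bring out. However, late products don't shift an earlier threshold crossing, and the melting curves and gels would expose any substantial contribution.

Finally, plates, seals, master mix and threshold settings may vary over the four occasions, perhaps shifting Ct by a cycle. Each fish shares a plate with its partner and all their assays, though, so those offsets subtract out, provided each assay has one threshold within a plate.

I therefore expect a mean ΔΔCt, taken as exposed minus control, of about −2 for the first transcript and about 0 for the second, corresponding to fourfold and unchanged expression. Individual pairs will scatter, but the means should differ by about two cycles, making the first transcript the useful indicator at this exposure.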